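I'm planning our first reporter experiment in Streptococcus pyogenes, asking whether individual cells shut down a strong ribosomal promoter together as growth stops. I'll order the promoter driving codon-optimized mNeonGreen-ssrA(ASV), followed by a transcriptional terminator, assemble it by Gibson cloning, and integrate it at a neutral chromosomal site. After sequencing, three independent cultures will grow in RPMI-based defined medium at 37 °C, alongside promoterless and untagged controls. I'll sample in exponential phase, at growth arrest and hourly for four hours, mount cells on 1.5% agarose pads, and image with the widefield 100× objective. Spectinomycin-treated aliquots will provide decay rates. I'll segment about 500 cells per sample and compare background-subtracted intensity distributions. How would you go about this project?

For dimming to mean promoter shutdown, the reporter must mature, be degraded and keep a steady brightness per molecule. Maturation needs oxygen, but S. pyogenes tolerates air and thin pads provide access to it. Gross changes in brightness per molecule should show in the untagged strain. That leaves the tag, whose reputation as a good compromise comes from other bacteria. Has anything established that it suits this one? The spectinomycin aliquots will give its decay rate, but only if there is signal to follow, and faster removal also means less reporter in growing cells. Cells that start close to background cannot be sorted into early and late responders.

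With a strong promoter and a bright fluorophore, I would have predicted a tolerable loss. Measurements in S. pyogenes indicate otherwise, in a way that decay rates do not explain: chromosomal mNeonGreen with ASV is barely visible under a widefield microscope. The milder LDD variant is only slightly dimmer than untagged protein, yet it is still degraded, halving in roughly three hours. This rests on limited testing, so visibility needs confirming with our promoter.

I would build the reporter with LDD instead of ASV, and first check that exponential cells stand well above the promoterless control at about 300 ms exposure. The hourly sampling can then proceed, with shutdown expected to appear as gradual dimming over hours.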